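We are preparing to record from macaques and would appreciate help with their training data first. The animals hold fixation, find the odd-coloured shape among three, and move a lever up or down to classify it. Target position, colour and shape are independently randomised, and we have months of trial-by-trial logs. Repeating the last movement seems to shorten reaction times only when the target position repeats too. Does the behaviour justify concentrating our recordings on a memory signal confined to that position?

It does not justify that yet. The latest response can help only at its own target position while responses from two or more trials ago help elsewhere. This possibility rests on little evidence, from people, so let your logs decide whether it applies to macaques.

Start with intact sessions, before removing errors. For each trial, look back k = 1 to 8 trials. Score lever agreement, R_k, as +0.5 for the same movement and −0.5 for the other, and score colour agreement the same way. Note the distance d_k between targets, and whether the present target's position was then occupied by the target, occupied by a distractor or empty.

Put all eight lags into a mixed regression of reaction time on lever agreement, occupancy, their interaction and colour agreement, allowing animals their own effects. With very few animals, fit each separately. Graph the switch-minus-repeat saving against lag for each occupancy, with confidence intervals.

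The decisive check comes next. Choose an older window, say lags 2–4, and the smallest saving you care about before looking. Test the different-position saving at lag one and averaged over that window, then test the gap between them. Treat the effect as confined only if both savings are convincingly below your threshold.

Then ask how it falls off with distance. In place of the lever terms, use H = Σ R_k × λ^(k−1) × g(d_k), with λ between zero and one describing retention. Try g = 1 throughout, g = 1 at the same position and 0 otherwise, and g = exp(−d/σ). Obtain each animal's λ and σ by maximum likelihood and rank the versions by AIC.

Finally, predict blocks withheld from fitting, and draw predicted lag curves over the real ones, since a winning model can still get the timing wrong. If older responses do transfer, plan recordings that cover other positions too, bearing in mind that these fits will not identify the mechanism.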